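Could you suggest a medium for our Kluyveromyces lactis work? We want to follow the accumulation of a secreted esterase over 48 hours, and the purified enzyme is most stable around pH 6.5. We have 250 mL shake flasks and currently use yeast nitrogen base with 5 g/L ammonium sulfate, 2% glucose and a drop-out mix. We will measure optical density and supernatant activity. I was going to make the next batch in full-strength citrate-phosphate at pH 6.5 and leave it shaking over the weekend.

Change the nitrogen source first, so that you need little buffer. Ammonium use drives unbuffered cultures toward pH 3.4, but strong citrate-phosphate near neutrality can greatly delay yeast growth. Urea alone pushes pH upward and can slow growth markedly, at least in Saccharomyces cerevisiae. Together, the two nitrogen sources largely cancel each other's drift.

1. Per liter, dissolve 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, your drop-out mix and 1.7 g yeast nitrogen base without amino acids or ammonium sulfate.
2. Include 14.2 mL of 1 M Na₂HPO₄ and 2.9 mL of 1 M citric acid. These amounts are interpolated, so check for pH 6.5 and adjust with either stock.
3. Sterilize by filtration, since heat decomposes urea.
4. Run a pilot beside your usual medium, comparing lag, growth rate and final density. Measure supernatant pH initially, midway and at harvest.

Expect a fall of up to about half a unit. Secreted yields in this medium are untested, so compare those too. If your esterase needs a metal, check that citrate does not inhibit it.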